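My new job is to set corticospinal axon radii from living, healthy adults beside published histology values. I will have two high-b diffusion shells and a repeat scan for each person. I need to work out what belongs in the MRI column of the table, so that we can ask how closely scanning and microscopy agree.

I need two columns. Here, spherical-mean radii typically run about 10% above spherical-variance radii, though both repeat well, so either could match histology by accident. I can't assume variance isolates axons: in simulations it removes somas, while astrocytes and oligodendrocytes still enlarge both values.

I'll derive both from zeroth- and second-order harmonic norms averaged over coherent segments, then run paired tests and Lin's concordance. If synthetic cylinders come back correctly and the offset survives parallel diffusivities of 2.0–2.6 µm²/ms, I'll tabulate both as effective MR radii and leave the difference unattributed.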